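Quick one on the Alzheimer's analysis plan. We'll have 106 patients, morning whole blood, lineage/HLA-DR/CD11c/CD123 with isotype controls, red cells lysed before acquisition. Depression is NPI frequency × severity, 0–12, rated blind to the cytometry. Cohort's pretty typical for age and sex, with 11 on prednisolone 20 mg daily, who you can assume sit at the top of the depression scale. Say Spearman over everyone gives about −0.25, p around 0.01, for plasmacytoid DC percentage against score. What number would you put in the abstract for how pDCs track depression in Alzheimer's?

I'd start with what these cells meet before they are counted. Lysis can lose some cells, and CD123 also stains basophils, but HLA-DR separates those out, and uniform handling would have to vary with mood to create a correlation. Antidepressants could vary with mood, but they would need a substantial effect on pDCs, and I have no good reason to expect one that large.

Prednisolone is different. At 20 mg daily it markedly depletes circulating pDCs, and it raises neutrophils, which lowers the percentage further if the denominator is total leukocytes. Morning sampling and isotype controls won't remove that. So I expect those 11 patients to sit near the bottom for pDCs as well as at the top for depression.

Could so few produce the whole result? If a fraction f occupies opposite extremes of the two rankings and everyone else shows no relationship, Spearman's rho is roughly −3f(1 − f). With f = 11/106, that gives about −0.28. Ties and incomplete separation will shift this somewhat, but it is essentially the entire observed −0.25, and the p value offers no protection against such confounding.

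I wouldn't put −0.25 in the abstract as the link between pDCs and depression. I'd rerun Spearman on the 95 patients not taking prednisolone and report that coefficient with its confidence interval. I expect it to be near zero, with an interval of roughly ±0.2, though the exact number must come from the rerun. The whole-cohort figure belongs in a secondary analysis, labelled as confounded by steroid treatment.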